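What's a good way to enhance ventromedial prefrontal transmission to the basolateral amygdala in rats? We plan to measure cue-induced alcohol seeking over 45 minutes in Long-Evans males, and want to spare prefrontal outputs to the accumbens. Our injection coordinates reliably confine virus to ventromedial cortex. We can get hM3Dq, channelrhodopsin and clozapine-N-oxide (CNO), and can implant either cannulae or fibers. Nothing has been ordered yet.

Best answer: Spread into dorsal prefrontal cortex is what most people would ask about, but your coordinates take care of it.

Sparing the other outputs pushes you to intervene at the far end of the axon, and so perhaps to use a tool away from the site where it was proven. The same intracellular message meets different targets in different places. What encourages a cell to fire needn't encourage its synapses to release.

For you, that tool would be hM3Dq, with CNO delivered by amygdala cannula. If it turned transmission down and seeking went up, you would announce that the pathway promotes seeking when it might really restrain it.

At exactly this connection, terminal hM3Dq can suppress evoked currents. In slices, provisionally expect to lose about a third. The mechanism hasn't been identified, the behavioral consequence is untested, and other labs get mixed results, so let a pilot choose your method.

Inject channelrhodopsin with or without hM3Dq and wait about six weeks. In amygdala slices, hold cells at −70 mV in picrotoxin and evoke currents of about 100 pA every 30 seconds. Record five stable minutes, add 10 μM CNO, and average the last five minutes. Calculate 100 × (CNO − baseline)/baseline. Don't substitute c-Fos, which doesn't measure release. Order cannulae if the change is reliably positive and controls are flat. Otherwise, try optical terminal stimulation, validating it and checking that it doesn't recruit accumbens collaterals.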